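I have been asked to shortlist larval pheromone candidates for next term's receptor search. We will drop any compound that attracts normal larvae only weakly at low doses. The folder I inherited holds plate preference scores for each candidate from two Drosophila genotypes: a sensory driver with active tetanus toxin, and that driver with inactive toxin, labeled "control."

My cutoff depends on normal attraction, which nobody here has measured. Inactive toxin can drag a response partway toward the silenced level, so I could discard a good attractant by trusting that column. The shortfall may differ between compounds, so even the ranking is uncertain.

I'll rerun both genotypes beside background-matched larvae that express neither toxin, using UAS-TNT with the driver's empty landing site. Their mean preference will decide the shortlist. Until then, I'll mark the inherited control scores as possible underestimates and reject nothing for being weak.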